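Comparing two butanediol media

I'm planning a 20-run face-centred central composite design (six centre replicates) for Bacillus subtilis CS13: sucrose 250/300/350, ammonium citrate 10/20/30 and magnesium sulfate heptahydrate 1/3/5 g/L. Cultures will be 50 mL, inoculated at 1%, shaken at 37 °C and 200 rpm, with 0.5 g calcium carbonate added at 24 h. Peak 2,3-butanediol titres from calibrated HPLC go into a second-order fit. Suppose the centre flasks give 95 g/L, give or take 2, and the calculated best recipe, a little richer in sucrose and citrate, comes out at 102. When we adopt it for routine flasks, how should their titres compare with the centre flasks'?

I first want to know whether anything runs out before 102 g/L. Sucrose can yield at most about 0.53 g of butanediol per gram, so 300 g/L allows roughly 158 g/L. Making 95 g/L takes at least 180 g/L of sucrose and making 102 takes about 194, leaving room for cells and by-products. Ammonium citrate supplies roughly 2 to 3 g/L of nitrogen, and the carbonate, at 0.1 M, neutralizes up to about 0.2 M acid. Any limits these impose are already reflected in the measured titres.

Could oxygen supply or osmotic stress hold the richer flasks back? Making about 1.1 M butanediol leaves surplus NADH needing roughly 0.55 mol of oxygen per litre. Over an assumed four days, that is about 6 mmol/L per hour before growth demands, which is feasible in a shaken flask. Sucrose is already near 0.9 M at the centre, and another 20 g/L would add only about 7%. The peak may come somewhat later, but the design measures peak titres and includes sucrose up to 350 g/L.

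My other question is whether a quadratic through three levels could invent the gain. It could miss a sharp threshold, but the proposed recipe lies close to the centre and is bracketed by measured conditions, where a smooth response is likely. With scatter of 2 g/L, the centre mean is known to about 0.8 g/L and the predicted gain to roughly 1 to 2 g/L. Erasing 7 g/L would take several times that error, and distortion that large would probably show as lack of fit.

I expect the routine flasks to beat the centre flasks, reaching around 100 to 102 g/L against 95, a gain of roughly 5 to 7%. That holds with the same flask geometry, fill, shaking and carbonate addition, and with harvest at the new recipe's peak.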